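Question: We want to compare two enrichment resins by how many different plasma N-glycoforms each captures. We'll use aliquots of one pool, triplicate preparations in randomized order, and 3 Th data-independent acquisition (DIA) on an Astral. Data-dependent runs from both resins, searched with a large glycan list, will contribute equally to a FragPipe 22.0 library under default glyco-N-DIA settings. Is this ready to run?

Best answer: The usual objection is a library built from just one resin, but yours samples both equally.

I'd look instead at the pass-or-fail step that comes before the comparison. Screening candidates for conventional credentials removes unconventional ones before their worth is tested. In computational drug screening, keeping only receptor models that hold a ligand in its known pose can discard the best performer, possibly because an odd pocket suits other compounds.

Your candidates are glycans, and the credential happens to be a UniMod identifier. Without one, that workflow won't export them to the library. Nearly half of plasma identifications go this way, so a resin that excels at unregistered glycans would get no credit for them.

More library runs or a bigger glycan list won't help. Count from direct DIA searches in Byonic, using MS1-derived precursors, two per scan, with 10 ppm precursor and 20 ppm fragment tolerances. DIA-Umpire reaches around a quarter of that depth, and treating DIA as data-dependent in MSFragger barely works. Filter each run to 1% FDR, require repeat detection, and inspect Y ions for hits that distinguish the resins.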